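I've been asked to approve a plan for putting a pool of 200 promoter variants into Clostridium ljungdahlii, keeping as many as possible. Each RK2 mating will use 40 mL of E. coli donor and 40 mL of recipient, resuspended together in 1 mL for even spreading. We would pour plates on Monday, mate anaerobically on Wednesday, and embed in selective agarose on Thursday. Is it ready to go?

Every variant needs its own successful encounter between two cells, and I notice that those encounters will happen in a puddle. Wherever transfer depends on touch, excess fluid probably works against it by keeping the partners mobile. Agar that drinks up the fluid should leave them lying together.

This plan supplies water twice, through two-day-old plates and through the large volume. Each lowers the yield with this recipient. Someone wanting a single clone might never notice, but I would lose variants by chance, and might later decide that the missing promoters were harmful.

The cell amounts can stay, but the mating has to be much drier. I'll use two-week-old plates if we have them. Otherwise Monday's will stand unsealed and upside down at 37 °C for one to two days, and the mating will wait until they are anaerobic. I'll cut the suspension to about 100 µL, spread it, and let it dry out entirely over 12–20 hours with no bag. Since I can't predict the gain, one pilot under those conditions will tell me how many dried plates the library needs.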